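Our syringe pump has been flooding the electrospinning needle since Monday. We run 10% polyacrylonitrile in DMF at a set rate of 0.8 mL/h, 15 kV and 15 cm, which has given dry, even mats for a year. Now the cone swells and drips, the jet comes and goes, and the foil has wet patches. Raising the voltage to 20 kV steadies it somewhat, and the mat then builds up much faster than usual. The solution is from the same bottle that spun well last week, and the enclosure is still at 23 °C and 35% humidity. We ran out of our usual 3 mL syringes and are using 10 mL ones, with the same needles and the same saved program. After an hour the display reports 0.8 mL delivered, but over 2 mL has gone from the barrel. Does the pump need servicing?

No, the pump is almost certainly fine. The saved program still assumes a 3 mL syringe, so you need to enter the inner diameter of the 10 mL one.

The pump only controls plunger speed and calculates volume from the diameter it has been given. Typical plastic 3 mL and 10 mL syringes have bores of about 8.7 and 14.5 mm, so the larger one delivers about 2.8 times as much for the same travel. Your 0.8 mL/h is therefore really about 2.2 mL/h, which matches what left the barrel. That is more than your jet can carry at 15 kV, hence the drips and wet patches. At 20 kV it draws off more of the excess, so the mat builds faster.

Any one of these will restore your usual flow:

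- The best fix is to select the correct brand and size in the pump's menu, or enter the manufacturer's inner diameter. Check that the rate still reads 0.8 mL/h afterward, since some pumps reset it.
- If you can't change the diameter, set about 0.29 mL/h for now. For your exact syringes, multiply 0.8 by the square of the old diameter divided by the square of the new one. The displayed volume will still be wrong.
- If you can borrow some of your usual 3 mL syringes, the program will work unchanged.

Then fit a clean needle and fresh foil, prime to the tip, and return to 15 kV and 15 cm. The larger syringe may take a few minutes longer to settle. To confirm the rate, pump water into a weighed, covered vial for 30 minutes with the voltage off, which should give about 0.40 g. Servicing is only worth considering if that is clearly off with the correct diameter entered.

Set aside the mats made since Monday, as they may have thicker or fused fibers and more residual DMF. Saving a separate, labeled program for each syringe size will keep this from recurring.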